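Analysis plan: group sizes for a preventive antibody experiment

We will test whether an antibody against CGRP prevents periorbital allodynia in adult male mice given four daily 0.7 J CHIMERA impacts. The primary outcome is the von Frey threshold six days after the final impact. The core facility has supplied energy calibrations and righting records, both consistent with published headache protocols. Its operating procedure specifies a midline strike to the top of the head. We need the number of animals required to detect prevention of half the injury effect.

Lowered periorbital thresholds arise when injury sensitizes trigeminal pathways, and this can depend on a few millimeters of placement. Bregma strikes produce a clear drop, while strikes about 5 mm forward can leave almost nothing for an antibody to prevent. Righting is delayed either way, so the facility's records cannot justify borrowing a published effect.

We will therefore position heads by external landmarks and confirm bregma contact with ink. Since evidence on placement is sparse, a pilot will compare sham, bregma and the facility's customary position, if different, at equal impact energy. We will fit threshold = sham mean + site effect and report the between-site difference with its confidence interval. Grimace scores on day five and trigeminal Egr1 on day seven will corroborate the phenotype.

With D as a conservative estimate of the bregma drop and s as the residual standard deviation, each arm needs approximately n = 16s²/(D/2)² mice for 80% power at a two-sided 5% level. If no drop appears, we will recheck placement before altering energy or starting treatment.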